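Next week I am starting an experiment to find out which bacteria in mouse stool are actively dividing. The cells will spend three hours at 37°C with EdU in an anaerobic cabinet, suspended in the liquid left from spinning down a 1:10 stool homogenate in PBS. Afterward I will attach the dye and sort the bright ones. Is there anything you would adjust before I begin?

Your cells' only food is stool liquid already diluted tenfold. Expect hardly any bright cells, probably because that liquid cannot fuel replication. Mix it 1:1 with reduced BHI broth containing hemin, which should give labeling near that of straight broth. Extra buffer is unlikely to help, and a longer sort cannot. The evidence is narrow, so check your mixture against pure-broth and clicked no-EdU tubes first. The trade-off is that you will identify bacteria able to divide in this medium, which may differ from those dividing inside the mouse.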